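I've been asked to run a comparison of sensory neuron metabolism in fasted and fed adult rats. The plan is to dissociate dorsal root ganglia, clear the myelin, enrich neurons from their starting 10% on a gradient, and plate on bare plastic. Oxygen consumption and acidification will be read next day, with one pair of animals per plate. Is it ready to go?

One step assumes that being outnumbered means being outweighed. But when cells differ greatly in size, the scarce ones may already produce most of a combined signal. My neurons are the giants here, so the gradient may gain me little, while adding handling and discarding some of the biggest.

In these overnight cultures, the non-neuronal majority can contribute minimally to acidification as well as respiration, probably because each cell is so small. That isn't widely established, so I want my own check before dropping the gradient.

I'll plate unenriched cells from a fasted and a fed rat, and shortly afterwards wash the poorly adherent neurons out of sister wells. Next day I'll assay everything together, stain to make sure plenty of other cells stayed, and adjust their rates for any lost. If their share of both readouts is too small to explain a fasting effect, the gradient comes out.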